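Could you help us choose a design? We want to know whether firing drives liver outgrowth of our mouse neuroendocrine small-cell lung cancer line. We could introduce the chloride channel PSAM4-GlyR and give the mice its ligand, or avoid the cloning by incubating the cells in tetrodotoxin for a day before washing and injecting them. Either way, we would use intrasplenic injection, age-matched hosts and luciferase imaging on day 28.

Ask how much of the experiment each treatment covers. When a brief intervention is judged weeks later, the result includes all the recovery since, which can shrink the effect or invert it. Seedling roots on rapamycin plates can resume growing within two days, possibly because the drug precipitates, so their final length understates the inhibition.

Your second design offers one inhibited day and 28 uninhibited ones. These cells also do more than recover. Tetrodotoxin washout raises the activity marker phospho-CREB, colony formation and liver burden, probably because they adapt to silence by becoming more excitable. Your supposedly inhibited group would behave as though stimulated, and firing would seem protective.

Take the channel route, because testing a requirement for firing means suppressing it while tumours grow. Give uPSEM817 intraperitoneally at 0.3 mg/kg, five days a week, starting on day three. Use four groups, with and without channel and ligand. Before injecting any mice, confirm silencing in your line, since it depends on the chloride gradient. Then withdraw the ligand in culture, and narrow the gaps between doses if activity rebounds.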